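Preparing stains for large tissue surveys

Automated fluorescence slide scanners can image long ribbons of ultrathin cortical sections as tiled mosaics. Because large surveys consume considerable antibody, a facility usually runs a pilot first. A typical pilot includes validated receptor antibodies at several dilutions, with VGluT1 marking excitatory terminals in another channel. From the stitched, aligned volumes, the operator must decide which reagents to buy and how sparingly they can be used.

When images are normalized and puncta are filtered by size, diluting a validated antibody removes synaptic and nonsynaptic detections in roughly equal proportion. A hundredfold dilution may thus leave only a half to an eighth of the detected synapses while appearing just as specific. Economizing until specificity deteriorates will leave the survey badly undercounted.

Base the dilution on synapse density instead. Compute each pixel's z-score from its own image and channel, and convert it to a probability with the standard normal cumulative distribution. Take products over 0.2 × 0.2 µm, requiring persistence through two 70 nm sections. Combine receptor and VGluT1 probabilities in a 0.6 µm window. Start with a threshold of 0.9, verify it by eye and apply it everywhere. Divide detections by volume, and stop diluting before this density declines appreciably.

Between products against the same receptor, prefer the one with more detected synapses per receptor punctum.

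Support for this behavior is modest, and it may fail with fixed intensity thresholds, poor antibodies or greater dilution. Plotting both measures from the pilot provides a direct check.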